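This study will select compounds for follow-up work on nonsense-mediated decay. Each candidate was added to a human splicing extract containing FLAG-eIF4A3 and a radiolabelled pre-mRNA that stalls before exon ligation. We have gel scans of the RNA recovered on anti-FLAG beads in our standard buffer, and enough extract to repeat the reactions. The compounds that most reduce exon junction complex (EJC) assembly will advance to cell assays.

Compounds will be ranked on RNA recovery in 1% Empigen BB. The existing scans cannot support a ranking, because mild buffer also retains eIF4A3 that has merely joined the splicing complex. A compound that allows recruitment but prevents clamping could therefore look inactive. Empigen removes that association, while eIF4A3 locked onto RNA by MAGOH–Y14 survives.

1. We will repeat the two-hour reactions with FLAG-eIF4A3, FLAG-Y14 or tag alone present from the start.
2. Each reaction will be divided without crosslinking. One half will receive standard buffer, and the other will also receive 1% Empigen during binding and every wash.
3. Stalled-RNA recovery will be calculated as [(pulldown − tag-only)/input] × fraction of input loaded, then expressed relative to vehicle.

Y14 will provide confirmation, since it stays in the clamped complex despite binding RNA indirectly. Hits will also be checked for general splicing inhibition.

Evidence for this resistance is qualitative and rests on one substrate family. Before ranking, we will confirm in vehicle reactions that Empigen preserves our signal but removes that of a stalled substrate whose 15-nucleotide first exon cannot hold an EJC.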